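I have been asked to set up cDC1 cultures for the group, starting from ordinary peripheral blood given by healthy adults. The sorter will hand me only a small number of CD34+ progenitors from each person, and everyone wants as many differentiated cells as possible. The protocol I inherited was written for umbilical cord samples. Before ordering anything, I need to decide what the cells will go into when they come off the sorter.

My instinct is to bulk them up in cytokines first, but steady-state adult progenitors may simply sit there, and OP9 with OP9-hDLL1 is poor support afterward. I will order human bone marrow mesenchymal stromal cells, mix them 3:1 with OP9-hDLL1, irradiate both, and add freshly sorted progenitors and differentiation cytokines a day later. I can hope for about 100-fold expansion, ten times or so what mouse feeders alone allow, with a greater percentage looking like cDC1s. Other groups' findings conflict, so I will split my first sample between the two feeder layers and check.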